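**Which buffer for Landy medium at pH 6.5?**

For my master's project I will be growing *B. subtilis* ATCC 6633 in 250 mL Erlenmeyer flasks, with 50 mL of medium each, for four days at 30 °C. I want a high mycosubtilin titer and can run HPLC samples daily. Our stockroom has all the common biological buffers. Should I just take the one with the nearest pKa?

Use 100 mM MOPS (20.9 g/L as the free acid), adjust the medium to pH 6.5, and keep MES out of it.

Going by pKa is likely to lead you to MES, and with your strain and medium, 100 mM MES loses you about five sixths of the titer available with MOPS. Differences in how the pH wanders might play a part, but the MES reagent is inhibitory even without any wandering. Whether that comes from the molecule or something accompanying it has yet to be settled, as has its reach to other strains and media.

MOPS is a little worse at holding the pH, so allow for a shift of just short of one unit. Don't compensate by starting at 7.0, as you will get less mycosubtilin.

In your daily runs, quantify surfactin separately. It increases quickly from about day two and can end up exceeding mycosubtilin, which stays up during stationary phase. Make up the MOPS medium, and choose your harvest day from those two curves.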